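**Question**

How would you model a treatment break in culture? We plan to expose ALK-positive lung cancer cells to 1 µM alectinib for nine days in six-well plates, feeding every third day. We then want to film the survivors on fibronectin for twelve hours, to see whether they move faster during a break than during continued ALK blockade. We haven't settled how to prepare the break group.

**Best answer**

That group is defined by the absence of something it has only just received. Samples can keep supplying an influence after you stop adding it, and then your "with" and "without" conditions are nearly the same. Plant biologists face a similar comparison when directing methylation to a reporter gene changes nothing, probably because the leaf has already methylated the control copy.

For you, the prior alectinib could leave both groups blocked. Their speeds would match, and you might report that releasing ALK has no effect on movement without ever having released it.

Define the break by ALK activity, because a medium change cannot guarantee it. A day after washout, these cells still have suppressed ALK phosphorylation, for reasons not yet established. Recovery comes at some point by day 15.

Rinse and replate as you would for filming, and measure phospho/total ALK on days 0, 1, 3, 7 and 15, including parental and on-drug lanes. Film at the earliest recovery, alongside freshly washed and continuously treated survivors. Recheck tolerance, which reverses off drug, and lyse matching wells at the first and last frames to confirm that ALK is on.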